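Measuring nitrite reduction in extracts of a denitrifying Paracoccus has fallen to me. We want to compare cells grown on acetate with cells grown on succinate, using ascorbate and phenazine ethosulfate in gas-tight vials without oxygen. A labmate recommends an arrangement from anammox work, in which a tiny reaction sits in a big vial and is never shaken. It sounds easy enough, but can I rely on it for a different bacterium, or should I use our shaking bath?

The advice is solid for "Ca. Kuenenia" preparations. With little headspace they show less activity, and shaking also costs activity. A big, motionless vial gives measurable rates over two to four hours. I suspect that the extra space helps by diluting NO that would otherwise hold the enzyme back, though the same reasoning would wrongly recommend the shaker.

For Paracoccus, that makes the arrangement a reasonable first choice whose benefits I still have to confirm. It also gives me good reason to check the bath before trusting it.

First, I'll make an oxygen-free mixture with final concentrations of 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate. I'll try extract at 20–40 µg of protein per mL, diluting further if it exhausts the substrate too quickly. Each 20 mL vial gets 0.3 mL, started with 0.5 mM nitrite and sealed at once.

Next comes the comparison that decides the matter. From a single batch of extract, I'll prepare triplicates for a still bath and triplicates for the shaking bath, enough to sample at two and four hours. Both baths will be covered against light and checked at 30 °C. Vials, fill volumes and anoxic handling will be identical, and each bath will hold its own blanks without extract.

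Then I'll measure nitrite loss, take away the corresponding blank loss, and divide by time and protein. The two sampling times will tell me whether the rate holds steady, as it does for standing Kuenenia crude extract at 20 µg per mL.

Finally, I'll set the difference between baths against the disagreement within each triplicate. If shaking comes out unmistakably ahead, I'll use it for both growth conditions. Otherwise, the acetate and succinate extracts both go in the still bath.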